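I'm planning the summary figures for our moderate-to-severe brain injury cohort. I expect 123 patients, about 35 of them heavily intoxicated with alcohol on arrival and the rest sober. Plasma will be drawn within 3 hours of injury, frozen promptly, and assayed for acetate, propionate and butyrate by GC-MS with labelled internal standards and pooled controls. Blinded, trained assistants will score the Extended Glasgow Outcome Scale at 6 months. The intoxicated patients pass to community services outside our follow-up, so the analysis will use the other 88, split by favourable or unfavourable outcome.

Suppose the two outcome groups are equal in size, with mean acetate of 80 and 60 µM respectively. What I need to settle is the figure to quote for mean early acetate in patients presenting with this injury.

With 44 patients in each outcome group, the mean for those you follow up is 70 µM. Applying that to everyone presenting requires the 35 excluded patients to have similar acetate, and there is a strong reason to expect otherwise.

The liver oxidises ethanol to acetate and releases much of it into the blood. During heavy intoxication, plasma acetate typically sits at roughly 500–1,000 µM and remains raised for hours while ethanol is being cleared. Your three-hour window falls within that period, so the follow-up arrangement removes precisely the patients with the highest values.

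They make up about 28% of the cohort, so even a mean of 140 µM among them would lift the overall figure to 90 µM. At the more likely 500–1,000 µM, the overall mean would be roughly 190–335 µM, or about three to five times the sober value.

Quote 70 µM only as the mean for patients who were sober on arrival. For all presenting patients, assay the admission plasma from all 123, which needs no follow-up, and calculate (88 × 70 + 35 × the intoxicated mean) / 123. Expect something around 200–300 µM, but publish the measured value, and make sure your calibration or dilution scheme reaches the millimolar range. Show the sober and intoxicated groups separately as well, because the pooled mean will describe few individuals, and label the 80 versus 60 µM comparison as applying to sober patients.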